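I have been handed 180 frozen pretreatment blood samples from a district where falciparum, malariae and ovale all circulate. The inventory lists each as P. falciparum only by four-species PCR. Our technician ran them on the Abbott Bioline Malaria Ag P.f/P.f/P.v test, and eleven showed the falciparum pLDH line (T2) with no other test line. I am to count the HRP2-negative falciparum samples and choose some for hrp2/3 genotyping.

A hasty count could include other species if these were untyped patients, because malariae and ovale often light T2 alone. I would then code that pattern as species unresolved. Laboratories disagree on this cross-reaction, so it needs checking against one's own PCR results.

Mine are already in the inventory, and PCR found only falciparum in every sample. I can therefore read T2 as labelled. I will report 11 of 180 as falciparum with a negative HRP2 line and send all eleven for genotyping to see whether the genes are deleted.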